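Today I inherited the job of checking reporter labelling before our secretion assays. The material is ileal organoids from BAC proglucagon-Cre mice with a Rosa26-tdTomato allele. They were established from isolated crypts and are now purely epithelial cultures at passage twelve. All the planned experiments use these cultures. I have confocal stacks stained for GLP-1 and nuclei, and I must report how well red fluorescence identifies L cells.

Do I need more antibodies? In intestine from an adult, I would add vimentin and α-smooth muscle actin and score the lamina propria, since this Cre also marks hormone-negative mesenchyme there. But these cultures contain only epithelium, so there are no villus-core cells to enter my counts or affect the assays.

I will go ahead with the stacks I have. For each culture, coverage is the number of red GLP-1-positive cells over all GLP-1-positive cells. Specificity is that same number over all red cells.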